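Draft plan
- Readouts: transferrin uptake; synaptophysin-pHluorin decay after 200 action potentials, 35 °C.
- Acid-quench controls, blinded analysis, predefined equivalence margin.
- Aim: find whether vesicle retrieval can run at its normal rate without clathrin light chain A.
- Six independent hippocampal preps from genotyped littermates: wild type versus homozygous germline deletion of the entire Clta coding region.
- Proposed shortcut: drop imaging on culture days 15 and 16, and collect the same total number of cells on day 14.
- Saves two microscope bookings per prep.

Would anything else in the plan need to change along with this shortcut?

Moving all imaging to day 14 keeps the same number of cells and the same six independent preps. The preps are the biological replicates, so the precision of the equivalence test is largely preserved. Days 15 and 16 supplied further cells from the same cultures, and removing them also removes some variation in culture age.

Maturity is the first thing that could matter. Hippocampal cultures at day 14 ordinarily have functional synapses and give measurable pHluorin responses to 200 action potentials. Knockout neurons might mature somewhat differently, but three consecutive days would hardly have resolved a developmental delay, and wild-type littermates provide an age-matched comparison. A longer session could introduce drift, although nothing stated suggests that the cells cannot be fitted into one day or that either genotype would be favoured.

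The more serious way to obtain clean controls and a wrong answer would be to record normal retrieval in neurons that still contained light chain A. After a knockdown or an acute deletion, surviving protein could make the earliest imaging day the least trustworthy. Here the deletion is germline and homozygous, so there is no protein pool to wait out at two weeks in culture. Removing the entire coding region also excludes a truncated product or an alternatively spliced survivor.

Light chain B could compensate, and that would undermine a claim that light chains are dispensable, or that A normally plays no part. The stated aim, however, is whether retrieval can proceed at its normal rate without A. Retrieval supported by B, or by a clathrin-independent route, would still answer that question. Likewise, pHluorin decay combines retrieval with reacidification, but the acid quench already addresses that ambiguity, and the predefined margin prevents a noisy null from being read as equivalence. None of these points depends on having the later days.

Nothing else needs to change. Collect the full number of cells on day 14 and release the two extra bookings per prep.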